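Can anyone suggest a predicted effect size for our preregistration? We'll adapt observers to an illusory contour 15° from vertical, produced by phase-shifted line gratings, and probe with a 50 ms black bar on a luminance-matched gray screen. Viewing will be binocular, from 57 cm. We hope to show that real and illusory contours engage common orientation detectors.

Any prediction has to allow for the probe arriving in a different visual environment from the adaptor. Less of an aftereffect survives such a move, even when the environment is irrelevant to the task. Adaptation may be partly specific to where it was acquired.

Since your gratings give way to an empty screen, expect a small shift, possibly near zero, despite the luminance match. You might reject common detectors when transfer is there to be found.

Preregister a test background that resembles the inducers. Use the same line orientation, width, spacing, luminance and aperture, with no phase shift across the display, and interleave the line positions with the adaptor's. Compare it within observers against gray and short orthogonal lines, each with its own unadapted baseline. Predict more transfer on matched lines, though much less than from bar to bar. The evidence on size is thin, so take that number from your own pilot.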